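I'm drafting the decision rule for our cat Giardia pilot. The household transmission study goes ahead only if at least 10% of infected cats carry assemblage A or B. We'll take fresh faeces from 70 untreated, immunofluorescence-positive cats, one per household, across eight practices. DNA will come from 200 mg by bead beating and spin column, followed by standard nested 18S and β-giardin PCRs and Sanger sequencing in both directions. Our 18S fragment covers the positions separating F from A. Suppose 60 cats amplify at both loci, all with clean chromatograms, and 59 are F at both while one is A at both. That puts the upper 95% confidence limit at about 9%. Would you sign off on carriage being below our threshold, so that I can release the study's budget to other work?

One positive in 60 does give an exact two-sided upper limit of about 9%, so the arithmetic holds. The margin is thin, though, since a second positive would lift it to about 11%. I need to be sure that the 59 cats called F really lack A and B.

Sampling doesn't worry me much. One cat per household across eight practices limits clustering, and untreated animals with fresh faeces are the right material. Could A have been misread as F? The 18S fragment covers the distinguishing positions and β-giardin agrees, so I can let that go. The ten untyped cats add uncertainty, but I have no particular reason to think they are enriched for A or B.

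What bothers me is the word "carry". A cat with both F and B counts under the rule, so I should work out what that cat would look like in these data. Sanger sequencing typically loses a sequence below roughly 15 to 20% of the PCR product. B could fall under that level by being scarce in the faeces, or by amplifying less well through two rounds of PCR. If that happened at both loci, I would see clean F in every trace. Just five such cats among the 59 would make carriage six in 60, or 10%, without changing a single result.

Nothing in the pilot tells me how often this happens. It took experiments to find, on evidence that is still limited, that these PCRs favour some assemblages over others, and that both frequently overlook B. That also makes me less comfortable about the ten untyped cats, since failure to amplify may depend on what they carry.

I wouldn't sign off, because the 9% limit applies only to carriage that these two assays can see. True carriage may still be low. I'd hold the budget while all 70 extracts are tested with A-specific and B-specific PCRs, shown to detect a small spiked minority in excess F DNA, and release it if the upper limit stays below 10% with mixed infections counted.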